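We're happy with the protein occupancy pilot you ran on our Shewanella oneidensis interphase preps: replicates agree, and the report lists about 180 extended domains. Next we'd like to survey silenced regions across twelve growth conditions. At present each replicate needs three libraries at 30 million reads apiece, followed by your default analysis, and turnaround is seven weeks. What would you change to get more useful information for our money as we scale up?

I'd cut depth first, since broad domains rarely need 30 million reads.

1. Downsample the pilot to 3, 5 and 10 million reads, and use the lowest depth recovering about 90% of domains with stable boundaries.
2. Check the pilot's silent AT-rich islands, since silencer-bound DNA is depleted from the interphase in some species. If they score negative before polymerase subtraction, request domain calls of both signs.
3. Keep polymerase ChIP for every condition, because transcription changes. Share inputs between replicates only if the pilot calls survive it.
4. Run duplicates with a reference condition in each preparation batch, then sequence everything together to avoid repeated seven-week waits.
5. Request quantitative occupancy comparisons across one combined domain set, since separate lists exaggerate differences.
6. Spend the savings on RNA-seq, sampled before rifampicin, to confirm silencing.

If library preparation dominates the cost, screen all twelve conditions by RNA-seq first and profile the four most distinct.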